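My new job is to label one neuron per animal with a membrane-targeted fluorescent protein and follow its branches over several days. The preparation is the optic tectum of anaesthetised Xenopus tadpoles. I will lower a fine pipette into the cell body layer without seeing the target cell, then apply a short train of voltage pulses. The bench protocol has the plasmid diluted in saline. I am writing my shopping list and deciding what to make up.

The one ingredient worth a second thought is the saline. When neurons are electroporated blind in mouse brain, a saline or ACSF filling can leave them unlabelled even though the pipette finds them perfectly well. Potassium gluconate internal solution is the default there. Sodium entering the permeabilised cell might be responsible, but that explanation is untested.

My animals are tadpoles, however, and saline fillings work in tadpoles. A difficulty in mouse cortex gives me no reason to rewrite this protocol, so I will make it up as written.

I will dilute the plasmid in saline, include a little fluorescent dye so that I can spot a blocked tip, and filter the mixture. I will use the bench protocol's pulse settings, record where I placed the pipette in each animal, and screen for fluorescence at the usual time. If I get clusters where I wanted single cells, I will turn the voltage down. Tadpoles with one bright, healthy neuron will go on to the imaging series. Nothing extra needs ordering.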